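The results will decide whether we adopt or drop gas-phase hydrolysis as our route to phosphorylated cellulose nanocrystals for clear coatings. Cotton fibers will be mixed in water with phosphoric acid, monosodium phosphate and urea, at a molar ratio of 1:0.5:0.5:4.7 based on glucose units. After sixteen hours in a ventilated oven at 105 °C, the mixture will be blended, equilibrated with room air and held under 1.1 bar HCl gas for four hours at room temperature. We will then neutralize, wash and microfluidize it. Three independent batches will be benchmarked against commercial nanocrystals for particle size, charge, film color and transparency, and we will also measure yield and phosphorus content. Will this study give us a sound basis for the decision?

Your curing temperature is low compared with the roughly 150 °C usual for urea-assisted phosphorylation, but sixteen hours helps compensate, and your phosphorus and charge measurements would expose a shortfall. Commercial nanocrystals usually carry sulfate groups, so they are chemically different, yet they remain a fair performance target for clear coatings.

What enters the HCl reactor matters more, because nothing is washed out beforehand. For every 162 grams of cellulose, you add about 49 grams of phosphoric acid, 60 of monosodium phosphate and 282 of urea, making the starting solids only about 30% cellulose. Urea decomposes slowly at 105 °C, so much of it should remain, alongside ammonium and sodium phosphates.

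Gas-phase hydrolysis works because HCl dissolves in the thin water layer on the fibers and makes it intensely acidic. Urea and phosphate salts both take up protons, and the original urea could bind about a gram of HCl per gram of cotton. Continuous gas supply might eventually overcome that, but the uptake releases heat and can turn the solids into a damp, salty paste. You would risk incomplete or uneven hydrolysis, along with browning as liberated sugars meet nitrogen compounds. Coarse particles or hazy, tinted films could then recur in all three batches, and your measurements would not tell you whether to blame the gas treatment or the leftover reagents.

As written, the study could justify adopting the route if it succeeds, but it would not justify dropping it. I am confident the carryover is substantial, though less sure how much harm it will do. Split each cured batch, process half as planned, and wash the other half to low, steady conductivity before drying, equilibrating with air and exposing it to HCl. Drop the route only if the washed material also misses your benchmarks.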